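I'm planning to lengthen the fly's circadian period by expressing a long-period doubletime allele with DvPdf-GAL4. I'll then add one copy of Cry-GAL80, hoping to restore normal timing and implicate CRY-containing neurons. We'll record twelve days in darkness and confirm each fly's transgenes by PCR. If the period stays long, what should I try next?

A transgene lost during crossing is the usual worry, but your PCR would catch it.

The weaker link is treating an inherited tool as effective throughout its target group. Members it misses carry on, making the group seem unimportant. In newly injured mouse hearts, for instance, an activation reporter misses most activated fibroblasts, probably by lagging, and so dilutes comparisons.

Your missed members would be the PDF-positive small ventrolateral neurons, which set the period in darkness. You could wrongly exclude the very pacemakers responsible.

GAL80 can repress fewer cells than native protein suggests. With this driver, one Cry-GAL80 copy removes only the fifth small ventrolateral neuron and the CRY-positive dorsolateral neuron, leaving the PDF cells despite their CRY. Next, add Pdf-GAL80, which does block this driver there. Confirm with GFP and PDF staining, beside siblings without GAL80, that their cell bodies and dorsal projections lose GFP, then remeasure the period.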